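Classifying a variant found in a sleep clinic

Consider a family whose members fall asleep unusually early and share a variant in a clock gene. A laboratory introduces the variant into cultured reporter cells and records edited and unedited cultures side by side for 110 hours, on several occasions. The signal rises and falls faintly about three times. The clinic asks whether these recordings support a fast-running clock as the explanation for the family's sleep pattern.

The interpretation depends on the sign of the period difference, and in faint rhythms that sign can depend on the estimator. Changes in waveform probably explain why. Delaying the last of three troughs by two hours adds an hour to the trough-based period, although the peaks may not move. When cultures share such distortions, different estimators can yield significant effects in opposite directions.

**Preparation.** Spikes and the initial 12 hours are discarded, a centered 24-hour moving average is subtracted, and the result is smoothed over three hours. All estimators use hours 24 to 96.

**Rhythmicity.** Each raw trace is separately corrected for an exponential trend, and its circadian spectral peak is tested against a background falling as 1/frequency². The passing fraction is reported by genotype, since marginal controls provide no dependable baseline.

**Estimation.** This stage matters most. Every culture receives five periods, which are never pooled: τ from the damped cosine y = A·exp(−kt)·cos(2πt/τ + φ), and the mean intervals between successive maxima, minima, ascending mean-crossings and descending mean-crossings. Their standard deviation divided by their mean is plotted by genotype. Strong rhythms should scatter by only a few percent, although no validated threshold exists.

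**Testing.** Genotype means are compared for each estimator using 10,000 permutations of labels within recording sessions, with Bonferroni adjustment.

**Interpretation.** The clinic receives all five differences. Shortening throughout supports a fast clock and is reported as a range, even if some tests miss significance. Shortening by one estimator alone is tentative. Significant shortening alongside significant lengthening leaves the effect unresolved, and the assay should then count neither for nor against the explanation.

**Confirmation.** How often reversals occur, and which estimator is most accurate, remain unknown. A different clock reporter or an extended recording provides a check. Claims of a weakened clock likewise require comparing fitted amplitude with peak-to-trough height, and fitted damping with 1 − (second-cycle amplitude/first-cycle amplitude).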